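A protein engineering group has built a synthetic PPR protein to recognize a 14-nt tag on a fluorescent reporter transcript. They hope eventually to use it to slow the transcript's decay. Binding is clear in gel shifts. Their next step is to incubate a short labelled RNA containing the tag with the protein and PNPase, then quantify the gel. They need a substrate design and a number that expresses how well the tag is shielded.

A bound RNA can survive in two ways: the enzyme fails to start, or it starts and then stalls. A 3′ tail lets PNPase start, so a tailed substrate tests only stalling. Because the engaged enzyme may displace the protein, complete digestion cannot distinguish poor binding from a barrier that was overrun.

To test whether the protein prevents starting, end the RNA 0–1 nt after the tag, with a 3′ hydroxyl. Protected molecules then keep their original length. Contaminating nucleases also remove RNA, so the reference lane must contain the protein:

Survival = full-length signal with protein and PNPase ÷ full-length signal with protein alone.

Begin with trace RNA and about 1 µg protein in 15 µL, iced for 20 minutes. Use 0.2 µg PNPase at 25°C for 30 minutes in 2 mM magnesium and 2 mM phosphate. Specific survival should climb with dose and be negligible with BSA or a comparable nonbinding RNA.

An unchanged length reveals no boundary, so map that separately using Dis3 and tailed RNA. This reasoning leans on one yeast protein, with inconsistent findings elsewhere, so also check whether the engineered protein stops PNPase on a tailed substrate.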